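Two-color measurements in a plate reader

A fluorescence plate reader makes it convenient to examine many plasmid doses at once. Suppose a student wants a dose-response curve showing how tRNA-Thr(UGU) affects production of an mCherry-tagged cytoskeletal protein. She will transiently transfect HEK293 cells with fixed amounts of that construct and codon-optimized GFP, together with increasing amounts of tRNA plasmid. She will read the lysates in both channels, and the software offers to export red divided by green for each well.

That export is useful only if the treatment leaves the green channel alone. In transiently transfected HEK293 cells, codon-optimized GFP climbs with the dose of tRNA-Thr(UGU). Any red increase is therefore divided by a green increase that grows along the dose axis, flattening the curve. If the colors happened to rise equally, the plot would be horizontal despite a real response.

Reading the GFP sequence gives no warning. The anticodon UGU matches ACA, whereas nearly all of this reporter's threonine codons are ACC. The extra tRNA might read ACC too, or it might increase translation generally, so recoding the reporter is not an assured cure.

The experiment should be run as follows.

1. Prepare the dose series, including a zero dose, and bring every mix to the same DNA mass with empty vector.
2. Add wells without the mCherry construct. These receive GFP plus either the top tRNA dose or an equal mass of empty vector.
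3. Read both colors, subtract the background of untransfected lysate, and assay total protein in each sample.
4. Divide each color by total protein. This is a workable loading reference, although it is not guaranteed to be untouched by the tRNA.
5. Divide each resulting value by the zero-dose value for the same color, treating wells with and without the mCherry construct as separate sets.
6. Repeat with independently prepared transfections and average them to even out differences in delivery.
7. Examine the wells lacking mCherry. A reproducible difference in green signal per total protein confirms that the reporter responds by itself.

The finished figure should carry two curves against tRNA dose, one for the tagged protein and one for GFP. The student should switch off the automatic ratio and take her answer from the red curve.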